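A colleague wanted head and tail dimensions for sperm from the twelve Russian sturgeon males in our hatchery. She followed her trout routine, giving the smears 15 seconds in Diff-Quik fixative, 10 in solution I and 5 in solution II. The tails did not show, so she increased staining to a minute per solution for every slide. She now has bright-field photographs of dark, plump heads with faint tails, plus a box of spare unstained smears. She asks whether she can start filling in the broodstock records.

She should stain the spare smears with Spermac and take her measurements from those. In Russian sturgeon, Diff-Quik swells the head despite fixation, and at a minute per solution the effect is marked. Her uniform handling would simply give inflated figures for all twelve fish. Cutting back to five seconds would protect the heads but leave almost no tail to trace, and plain eosin would not solve the problem either.

The new slides need 5 minutes in the kit's fixative, followed by 15 minutes of air-drying at 37 °C. They then go through A, B and C for 1 minute apiece, with a tap-water wash after each. Once dry, they can be photographed at 1000×.

I would inspect a few before doing the whole box. Heads should be slender, about 8 µm long with the acrosome, and tails should run a little over 50 µm with the midpiece. She can then measure about 30 cells per fish. The existing photographs cannot be rescued with a correction factor, because the amount of swelling has not been established.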